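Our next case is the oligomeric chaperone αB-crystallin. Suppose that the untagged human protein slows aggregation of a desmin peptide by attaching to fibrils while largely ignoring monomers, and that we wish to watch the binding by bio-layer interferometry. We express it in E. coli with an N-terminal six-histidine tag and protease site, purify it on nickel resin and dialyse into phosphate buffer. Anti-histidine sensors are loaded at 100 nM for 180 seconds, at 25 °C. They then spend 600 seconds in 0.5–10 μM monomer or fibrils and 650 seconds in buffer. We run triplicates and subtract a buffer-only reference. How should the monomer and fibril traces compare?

We should see a clear, concentration-dependent response with fibrils, while the monomer traces stay close to baseline. On returning to buffer, we expect the fibril signal to decay slowly and incompletely.

The instrument senses changes in the layer at the sensor tip. Monomers that barely bind add almost nothing to it, whereas each captured fibril brings a large mass and can contact several immobilised chaperones. When one contact releases, the others hold the fibril in place, so any affinity we fit is an apparent value that includes avidity.

We might wonder whether the retained tag changes the chaperone's behaviour, since its N-terminal region helps assemble the oligomer. A tag can shift oligomer size and binding strength, but to erase this contrast it would have to abolish fibril recognition or create strong monomer binding. Neither is likely when the α-crystallin domain is intact and only some subunits in each oligomer are tethered. We therefore expect the tagged protein to show the same preference for fibrils as the untagged one.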